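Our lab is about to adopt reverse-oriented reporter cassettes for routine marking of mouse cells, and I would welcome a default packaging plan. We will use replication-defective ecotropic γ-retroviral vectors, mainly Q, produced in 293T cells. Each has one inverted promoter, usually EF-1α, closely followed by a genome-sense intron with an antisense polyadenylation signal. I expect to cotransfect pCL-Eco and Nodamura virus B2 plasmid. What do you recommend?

Take B2 out of the default mix. In 293T cells, it decreases the titer of ecotropic Q carrying inverted EF-1α with that intron, even though each aid helps separately. Used singly, the intron works better. Transfect 2 μg each of transfer plasmid and pCL-Eco per 9.5 cm² well with calcium phosphate.

Your other backbones and promoters might respond differently, but start them the same way. Save B2 for inverted cassettes without the intron, and combine the two only when matched preparations, titered side by side, show a gain over the vector alone.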